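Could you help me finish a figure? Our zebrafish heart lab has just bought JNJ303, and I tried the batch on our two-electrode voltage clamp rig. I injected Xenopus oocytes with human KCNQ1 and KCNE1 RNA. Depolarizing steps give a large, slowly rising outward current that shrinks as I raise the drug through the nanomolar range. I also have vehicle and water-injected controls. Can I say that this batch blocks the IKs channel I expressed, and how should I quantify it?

Traces like yours arise when Kv7.1, encoded by KCNQ1, assembles with KCNE1 into slowly opening potassium channels. As more drug binds, less current flows.

JNJ303 becomes hard to interpret when its human potency is assumed to hold in zebrafish. It barely inhibits the fish channel, so longer action potentials in those hearts probably reflect another target. You expressed the human subunits and measured their current directly, so a standard concentration-response analysis is all you need.

1. Measure current at the end of the same voltage step once each concentration has reached a steady effect.
2. Subtract the background estimated from water-injected oocytes, and use the vehicle recordings to account for rundown.
3. Divide each value by that oocyte's predrug current.
4. Fit the remaining fraction to 1/[1 + (C/IC50)^h], where C is concentration and h is the Hill coefficient. Include a plateau term if block is incomplete.

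Yes, you can say that the batch blocks human Kv7.1/KCNE1. Give the IC50, its uncertainty and the voltage protocol in the legend.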